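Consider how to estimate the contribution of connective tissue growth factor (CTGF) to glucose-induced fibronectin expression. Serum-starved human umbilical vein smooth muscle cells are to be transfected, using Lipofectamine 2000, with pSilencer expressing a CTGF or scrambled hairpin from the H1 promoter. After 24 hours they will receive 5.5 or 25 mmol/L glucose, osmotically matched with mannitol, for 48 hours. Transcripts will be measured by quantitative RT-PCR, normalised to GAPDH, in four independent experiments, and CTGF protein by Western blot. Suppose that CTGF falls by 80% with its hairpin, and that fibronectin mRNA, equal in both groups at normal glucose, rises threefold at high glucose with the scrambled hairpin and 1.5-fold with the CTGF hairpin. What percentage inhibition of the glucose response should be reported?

Let's set fibronectin at normal glucose to 1 in both groups. High glucose adds 2 units with the scrambled hairpin and 0.5 with the CTGF hairpin, so 1.5 of the 2 induced units have gone. Before accepting that, we should check whether the methods suit these cells.

Plasmid hairpins delivered by lipid were worked out largely in easily transfected, dividing lines. They rely on DNA reaching the nucleus in most cells, and serum-starved primary smooth muscle cells often do this poorly. If only a fifth took up the plasmid, we would badly underestimate CTGF's contribution. But we have a direct check: CTGF falls by 80% across the culture, which could hardly happen unless the hairpin reached most of the cells making it. The H1 promoter is human and broadly active, and the matched scrambled transfection and equal fibronectin baselines argue against general toxicity as the explanation.

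Next, GAPDH normalisation assumes that the treatment leaves GAPDH alone, and we are giving glucose while measuring a glycolytic gene. Suppose GAPDH rose by 20% in both high-glucose groups. The true inductions would be 3.6-fold and 1.8-fold, giving 69% inhibition. A 20% fall would give about 86%. It would take roughly a doubling to bring us down to 60%, and we have no reason to expect that. A look at GAPDH Ct values at equal RNA input would expose such a shift. Mannitol has already dealt with osmolarity.

We should report 75% inhibition of the glucose-induced increase in fibronectin mRNA, calculated as (3 − 1.5)/(3 − 1), alongside the 80% CTGF knockdown. Comparing 1.5 directly with 3 gives 50%, but that wrongly counts basal expression as part of the response. We shouldn't scale the figure up for incomplete knockdown, because the remaining response could reflect either residual CTGF or another pathway.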